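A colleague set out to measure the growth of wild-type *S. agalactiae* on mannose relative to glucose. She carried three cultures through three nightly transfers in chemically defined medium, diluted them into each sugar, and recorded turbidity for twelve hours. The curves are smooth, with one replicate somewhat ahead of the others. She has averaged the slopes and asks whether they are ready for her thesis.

Curves like these come from whichever cells multiplied best during the transfers. In defined medium, those can be mutants of the fatty acid synthesis repressor FabT, sometimes after a single night. Her averages therefore may not describe the wild type. How widely this happens is uncertain, so she should sequence *fabT* from the bulk cultures and inspect for double peaks. She should also repeat the measurement with Todd Hewitt precultures, washed twice in sugar-free defined medium immediately before loading, and check *fabT* in both the new inocula and the finished wells.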